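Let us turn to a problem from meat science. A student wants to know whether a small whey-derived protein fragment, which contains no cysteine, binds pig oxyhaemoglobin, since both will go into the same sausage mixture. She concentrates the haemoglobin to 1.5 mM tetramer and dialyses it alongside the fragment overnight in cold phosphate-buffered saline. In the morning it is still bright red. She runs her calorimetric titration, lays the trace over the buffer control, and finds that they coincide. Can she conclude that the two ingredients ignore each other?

She cannot, and the reason is that night in the dialysis bag. Oxyhaemoglobin slowly autoxidises, even in the cold, making superoxide and then peroxide. At millimolar concentration, a night without reductant can leave proteins unable to bind, probably because surface residues are damaged. The red colour tells you only about the haem.

So she should start over with new material, since a late dose of reductant may repair nothing. Both partners go overnight at 4 °C into plenty of phosphate-buffered saline containing freshly added 1 mM β-mercaptoethanol. Write that down as 70 μL per litre, because everything else depends on it.

Using that dialysate for every dilution, she loads the syringe with about 1.3 mM tetramer and the cell with 130–200 μM fragment, then makes 2 μL injections at 25 °C. She repeats the whole series into dialysate and subtracts it, to remove the heat of tetramers falling apart into dimers. If each αβ dimer takes one fragment, her fitted stoichiometry will be 0.5.

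She should also turn the experiment around. She gel-filters both partners into one buffer and immediately titrates 600–800 μM fragment into 20–40 μM haemoglobin, subtracting the fragment's own dilution heat. This avoids storing concentrated haemoglobin and can work without reductant, so it is your first choice for a partner that needs its disulphides. Expect only approximate agreement, and watch for solubility limiting saturation.

Now, this precaution rests on a single receptor system, with no direct measurement of oxidation. To see whether it matters for pig haemoglobin, she can offer a known binder both preparations. If only the protected one binds, her handling was to blame.

Suppose the new trace is still flat. Then she changes the temperature, in case the enthalpy is near zero, and checks by pull-down or NMR before accepting a negative.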